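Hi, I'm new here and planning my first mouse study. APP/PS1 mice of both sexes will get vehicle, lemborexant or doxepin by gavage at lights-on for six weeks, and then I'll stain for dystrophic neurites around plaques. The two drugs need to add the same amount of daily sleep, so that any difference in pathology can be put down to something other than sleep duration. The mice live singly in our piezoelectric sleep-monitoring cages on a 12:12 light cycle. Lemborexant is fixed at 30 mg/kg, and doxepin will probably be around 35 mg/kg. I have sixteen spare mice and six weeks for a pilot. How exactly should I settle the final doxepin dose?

The cages make it tempting to try a few doxepin doses and pick whichever matches lemborexant's readout. I would need full 24-hour totals, since extra sleep after lights-on may be repaid in the dark, but that is easy. Gavage and single housing are shared with the vehicle group, so neither worries me much.

What I am really trusting is that a scored minute means the same under both drugs. A piezoelectric floor infers sleep from stillness and regular breathing. Doxepin at around 35 mg/kg blocks muscarinic and adrenergic receptors as well as histamine receptors, and could leave a mouse awake but motionless, breathing evenly. It may also suppress REM, while orexin blockade tends to preserve or increase it, and irregular REM breathing can be scored as waking. Both errors could flatter doxepin. If the true gain is only an hour or so, thirty misclassified minutes would spoil the match while the records looked perfectly normal. More mice would not remove that bias, so I need EEG and muscle recordings.

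Can that fit? Surgery and recovery take two weeks, with an experienced colleague's help, leaving four for five treatments in each mouse. Three dosing days and two washout days per treatment take 25 days. Both drugs clear fairly quickly in mice, and balancing the order spreads any carryover. This cannot establish six weeks of equal sleep, but within-mouse comparisons make good use of sixteen animals.

Set the dose by EEG/EMG, because piezo bias is a credible, though unproven, risk. Implant all sixteen mice, including both sexes, and allow two weeks' recovery. Give vehicle, lemborexant and doxepin at 20, 35 and 50 mg/kg at lights-on in balanced order, each for three days with two days' washout. Interpolate the doxepin dose matching lemborexant's gain over vehicle in 24-hour sleep on days two and three.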